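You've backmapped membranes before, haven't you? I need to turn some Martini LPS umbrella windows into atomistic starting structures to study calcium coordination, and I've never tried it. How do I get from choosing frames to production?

I haven't run simulations myself, but I'd use Backward to convert to CHARMM36, taking one frame through the whole process first.

1. Choose bound, partly detached and free states. Take three to five well-separated, equilibrated frames from each, and make the molecules whole. If your windows deplete calcium in Martini 2, the nearby sugars, ions and water can freeze, especially with polymyxin present. Look for sharp spots in their time-averaged density maps and reduced phosphate fluctuations, compared with an equal stretch of an unbiased, peptide-free run. Prefer mobile windows, since frozen packing may be an artifact and could survive backmapping.

2. Get an atomistic topology from CHARMM-GUI that matches your LPS in acylation, sugars and phosphate charge.

3. Find or write mapping files for your exact Martini model, and test them on one LPS. CG2AT2 is a good alternative if you have suitable fragments.

4. Backmap, minimise, and relax with time steps rising from 0.2 to 2 fs, which Backward's initram script automates. Check the net charge and ion counts.

5. Inspect chirality, sugar puckers and glycosidic linkages, and look for tails threaded through rings. Rebuild anything inverted or threaded, because dynamics won't repair it.

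6. Equilibrate with CHARMM36 settings, including PME and force switching from 1.0 to 1.2 nm. Run about 250 ps of NVT, then 5 to 10 ns of semi-isotropic NPT, gradually releasing lipid and calcium restraints from 1000 kJ/mol/nm².

7. Restore the umbrella as you release the pulled group, rebuilding the index groups because the atom numbers have changed. Allow 50 to 100 ns to settle, then start with 200 ns of production per replica.

The main trap is that Martini doesn't resolve calcium's hydration shell, so backmapping can create arbitrary direct phosphate contacts that outlast your run. Start some replicas with fully hydrated calcium, and count water, phosphate and carboxylate oxygens separately within about 0.3 nm, expecting six to eight in total. Use the current calcium NBFIX corrections to limit overbinding. If the coordination still depends on how you started, bias the coordination number with umbrella sampling or metadynamics.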